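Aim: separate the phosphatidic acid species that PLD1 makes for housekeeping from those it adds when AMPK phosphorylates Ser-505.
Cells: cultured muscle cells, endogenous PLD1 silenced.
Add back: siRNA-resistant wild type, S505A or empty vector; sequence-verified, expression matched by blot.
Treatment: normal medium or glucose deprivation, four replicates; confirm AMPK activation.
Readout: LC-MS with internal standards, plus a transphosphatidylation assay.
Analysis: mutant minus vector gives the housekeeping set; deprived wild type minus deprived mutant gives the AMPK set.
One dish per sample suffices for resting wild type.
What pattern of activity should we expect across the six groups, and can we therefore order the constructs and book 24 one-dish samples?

Both subtractions depend on S505A retaining normal resting activity while losing only the response to AMPK. If that holds, the two vector groups should be low, resting wild type and both mutant groups should share an intermediate level, and deprived wild type should be highest. But does anything stated establish that intermediate level for the mutant?

Sequencing and matched expression exclude a wrong construct or missing protein, and confirming AMPK activation excludes a failed stimulus. The vector groups account for PLD2 and other sources of phosphatidic acid. All of these could be satisfactory with a mutant that does very little.

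How might that happen? AMPK has some activity in fed cells, so resting PLD1 output may already depend on Ser-505 phosphorylation. The substitution could also disturb localization or activation by other regulators. Either way, both mutant groups could sit near vector, with resting wild type above them and deprived wild type higher still. The housekeeping set would then appear empty, and the supposed AMPK set would absorb nearly everything PLD1 makes. I cannot tell from these facts which pattern will occur.

The sample size shares this weakness. One dish suffices for resting wild type, but the housekeeping measurement is a potentially smaller difference between mutant and vector, against a substantial cellular background. Internal standards cannot enlarge that difference. The transphosphatidylation assay would expose the problem, but if run alongside the lipidomics, it would do so after the booking was spent.

Order the constructs, but hold the 24 samples until you have run that assay on replicate single dishes of resting wild type, S505A and vector. If the mutant is close to wild type and clearly above vector, book as planned. If it is substantially lower, drop it as the housekeeping reference, since extra dishes would not remove the bias. In that case, define resting output as wild type minus vector, and the deprivation response as the change in wild type beyond the change in vector, without attributing that response specifically to Ser-505.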